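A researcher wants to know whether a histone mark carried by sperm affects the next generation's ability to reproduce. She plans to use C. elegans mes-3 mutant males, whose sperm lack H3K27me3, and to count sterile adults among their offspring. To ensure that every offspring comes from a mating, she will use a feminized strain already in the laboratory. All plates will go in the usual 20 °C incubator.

Question 1. Which of her choices is most likely to hide an effect?

Answer. Her choice of mothers carries the greatest risk. She treats feminization purely as a way to stop selfing, but the sterility is reported to require mothers that are heterozygous for mes-3 and also homozygous for temperature-sensitive fem-2. The feminizing mutation thus helps make the offspring vulnerable. An alternative such as fog-2 could block selfing perfectly and still give a false negative.

Question 2. How should she perform the experiment?

Answer. She should build mes-3(bn35)/hT2-GFP; fem-2(b245ts), keep it at 15 °C, and draw both parents from it. To obtain mothers, she shifts L4 hermaphrodites to 24 °C, selects their GFP-positive daughters, and checks that these cannot self. Fathers grow at 15 °C. GFP-negative sons of heterozygotes supply unmarked sperm without a second homozygous generation, while their heterozygous brothers supply control sperm.

Mating and all offspring development take place at 15 °C. In three or more independent experiments, she scores adult hermaphrodites and compares sperm types separately for homozygous and heterozygous offspring. She should see high sterility from unmarked sperm and little in controls before modifying anything.

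Question 3. If her original design yields fertile heterozygotes, has their functional gene rescued them?

Answer. That does not follow. In the sensitized cross, most heterozygotes are sterile despite having that copy, so maternal background and temperature deserve suspicion first. She should run the sensitized cross in parallel as a positive control, then alter the feminizing mutation and rearing temperature one at a time, giving all mothers the same temperature history.

These checks are worthwhile because the background requirement is unexplained and sparsely documented, and 15 °C has not been proved essential. Every conclusion should name the maternal genotype and temperatures. Even a positive result would not establish a need in wild-type worms or validate this background for other marks.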